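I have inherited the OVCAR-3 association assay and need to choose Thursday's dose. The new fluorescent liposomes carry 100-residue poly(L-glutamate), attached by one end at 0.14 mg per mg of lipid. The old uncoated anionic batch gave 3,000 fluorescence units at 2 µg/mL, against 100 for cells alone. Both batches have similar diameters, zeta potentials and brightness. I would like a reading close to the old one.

I should prepare enough for 20 µg/mL, plus a pilot to confirm that dose. This loading is nearly maximal, and crowded poly(L-glutamate) chains probably keep the liposome surface away from cells. Similar zeta potentials do not rule that out.

Taking relative association as r = 0.1, I predict only 100 + 0.1 × (3,000 − 100) = 390 units at the old dose. Recovering 3,000 needs about 1/r times as much lipid, provided nothing saturates.

That factor rests on one ovarian line, and it is no general rule for grafts. Anchored hyaluronan can actually improve uptake in liver cancer cells with abundant CD44. Each coating therefore needs its own bare control in my cells.

I will run bare particles at 2 µg/mL and grafted ones at 2, 6, 20 and 40. After subtracting the cell blank and correcting for brightness, I will divide grafted by bare signal per dose in the linear range, then interpolate, checking viability and wash background. If readings flatten early, I will try adsorbing the polymer over poly(L-arginine), which may give tenfold more association than bare.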